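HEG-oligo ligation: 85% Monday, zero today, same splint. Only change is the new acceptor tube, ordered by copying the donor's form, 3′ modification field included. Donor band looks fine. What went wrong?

Your new acceptor almost certainly carries the donor's 3′ block. That is harmless on the donor, but ligase needs a free 3′ hydroxyl on the acceptor. Check the tube's spec sheet to confirm.

If the modification is a 3′ phosphate, treat with T4 PNK in ATP-free buffer, ideally near pH 6, for 30 to 60 minutes at 37 °C, then heat-inactivate and exchange into ligase buffer. If it's a C3 spacer, amine, inverted dT or dideoxy base, reorder with the 3′ field blank. Remove any copied 5′ phosphate too, since it allows side products.

If the sheet shows no block, check the sequence against the splint and run any leftover Monday acceptor alongside the new one, using fresh ligase buffer.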